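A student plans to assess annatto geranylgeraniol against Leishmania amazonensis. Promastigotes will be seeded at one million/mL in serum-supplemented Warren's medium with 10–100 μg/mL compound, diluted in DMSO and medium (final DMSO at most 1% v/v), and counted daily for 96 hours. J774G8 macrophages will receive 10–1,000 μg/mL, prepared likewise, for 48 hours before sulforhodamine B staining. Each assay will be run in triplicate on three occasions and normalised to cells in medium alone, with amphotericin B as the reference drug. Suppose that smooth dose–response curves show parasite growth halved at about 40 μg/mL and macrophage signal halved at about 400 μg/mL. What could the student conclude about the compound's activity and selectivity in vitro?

Let's start with the ratio. Macrophage signal halves at 400 μg/mL and parasite growth at 40 μg/mL, giving a selectivity index of about 10. Since the controls contain medium alone, we should ask how much of either effect could come from DMSO.

If the top dose carries 1% DMSO and the solvent is diluted along with the compound, we have only about 0.4% at each midpoint. Promastigotes and J774 cells generally tolerate that well. Even if every treated well held 1%, we would expect a modest effect at most, whereas the solvent would need to cause much of a 50% loss to overturn our reading. A matched vehicle control is worth including, but DMSO is an unlikely explanation for these curves.

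Next we can ask how much compound the cells see. At about 290 g/mol, our midpoints are roughly 140 μM and 1.4 mM. Geranylgeraniol is oily, so some will bind serum, and the higher doses may form droplets. We should therefore treat the concentrations as nominal. Still, the macrophage response keeps changing smoothly with dose, which argues against delivery having simply reached a ceiling.

Finally, we are comparing parasites followed for up to 96 hours with macrophages exposed for 48. Longer exposure could lower the macrophage value, but it would have to fall tenfold to erase the difference. The daily counts also let us compare both at 48 hours.

So the student can conclude that geranylgeraniol has modest, dose-dependent activity against L. amazonensis promastigotes, with an IC50 of about 40 μg/mL, a macrophage CC50 of about 400 μg/mL and roughly tenfold selectivity under these conditions. We would state the exposure times alongside those values, and test intracellular amastigotes next to learn whether the activity extends to the stage that causes disease.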